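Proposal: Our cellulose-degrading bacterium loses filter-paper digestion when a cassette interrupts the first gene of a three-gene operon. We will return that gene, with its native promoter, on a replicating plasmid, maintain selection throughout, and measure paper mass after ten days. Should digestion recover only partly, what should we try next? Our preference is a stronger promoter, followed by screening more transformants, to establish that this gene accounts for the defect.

Review: Plasmid loss is the usual suspect in weak rescue, but continuous selection makes it unlikely.

Both fallbacks retain a different feature, which is that the remedy shares sequence with the lesion. A treatment able to rewrite the site of damage can restore several functions together, so improving its effect says little about which function matters.

The cassette may shut off genes two and three. Partial digestion could mean that the first gene supplies only part of what is missing, or that some cells have regained the others through a crossover. Choosing the best digesters could favour those cells and overcredit the first gene.

A freely replicating, single-gene plasmid can bring downstream expression back, probably by recombining with the chromosome, and it can do so in all transformants. Before changing promoters, measure downstream transcripts in the assayed cultures of wild type, mutant, empty-vector control and complemented clones. Examine those clones by junction PCR for integration, and with primers outside the cloned region for repair. Recovery with downstream genes still silent belongs to the first gene. If they are active, make your next experiment an unmarked in-frame deletion, complemented from a distant site with minimal shared sequence, and verify expression again.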